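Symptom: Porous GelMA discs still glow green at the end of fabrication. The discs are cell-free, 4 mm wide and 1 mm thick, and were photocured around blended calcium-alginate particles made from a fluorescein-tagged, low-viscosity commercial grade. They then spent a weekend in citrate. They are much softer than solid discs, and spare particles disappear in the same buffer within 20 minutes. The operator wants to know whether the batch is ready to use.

Likely cause: Alginate remains inside. Citrate undoes the calcium crosslinks, but the chains must then cross the GelMA, which probably restrains long ones. Even low-viscosity grades can be around 170 kDa. Loose particles face no such barrier, and partly leached discs are soft too, so neither observation demonstrates removal.

Remedy: Remake the particles from chains of about 16 kDa. Stir a covered 20 mg/mL alginate solution for three days at 80 °C. Dialyze against water in 3.5 kDa tubing, because a 12–14 kDa cutoff may lose the product, and freeze-dry. Prepare the discs as before, leach for 48 hours at 37 °C in 55 mM sodium citrate in PBS, and rinse.

Verification: This fix has only qualitative support and has not worked uniformly across labs. Image labeled discs before and after leaching, with the original alginate as a control. If the center stays bright, leach longer and check chain length by gel permeation chromatography.

Caution: If cells are ever embedded, stop leaching at 20 minutes and accept some residue.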